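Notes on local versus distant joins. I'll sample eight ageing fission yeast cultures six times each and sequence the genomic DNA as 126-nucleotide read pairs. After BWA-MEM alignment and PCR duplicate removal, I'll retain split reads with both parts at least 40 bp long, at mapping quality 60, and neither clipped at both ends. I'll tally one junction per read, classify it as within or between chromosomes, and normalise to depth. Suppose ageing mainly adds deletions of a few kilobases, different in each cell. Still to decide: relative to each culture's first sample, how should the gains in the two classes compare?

A read crossing a deletion of a few kilobases will split into two alignments on the same chromosome. Your length filter leaves roughly 47 usable breakpoint positions per read for either class, and counting single reads retains events unique to one cell.

If the comparison misled you, one suspect would be misalignment, since no second read confirms a call. But two segments of at least 40 bp at mapping quality 60 are rarely misplaced in this small genome. Residual errors should also recur at similar rates in every sample, raising the baseline without producing a gain.

Library chimeras would pass those filters, but a steady background only dampens fold changes. If they increased as older DNA degraded, roughly two thirds of random joins would fall between chromosomes, given the three chromosome sizes, and very few would span just a few kilobases. They would not mimic your deletions.

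Under your supposition, within-chromosome junctions should rise relative to each culture's first sample, while between-chromosome junctions stay near their starting level. The size of the rise depends on the baseline, and the excess should appear as same-strand, deletion-oriented splits a few kilobases apart.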